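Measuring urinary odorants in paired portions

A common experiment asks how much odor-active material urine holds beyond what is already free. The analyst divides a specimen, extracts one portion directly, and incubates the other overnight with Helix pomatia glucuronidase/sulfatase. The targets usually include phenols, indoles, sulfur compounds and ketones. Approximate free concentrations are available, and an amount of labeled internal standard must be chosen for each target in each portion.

Base these amounts on observed increases, because functional groups predict them badly. Even without an obvious conjugation site, methional rises about tenfold, dimethyl trisulfide about fifteenfold and β-damascenone about thirtyfold. Assuming that they stay constant leaves the digest underspiked and beyond calibration. Give the treated portion its own mixture, with each spike equal to free concentration × urine volume × expected increase, and add it after incubation. These factors are provisional, especially for damascenone, so try several individual specimens and adjust until analyte and standard are roughly equal.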